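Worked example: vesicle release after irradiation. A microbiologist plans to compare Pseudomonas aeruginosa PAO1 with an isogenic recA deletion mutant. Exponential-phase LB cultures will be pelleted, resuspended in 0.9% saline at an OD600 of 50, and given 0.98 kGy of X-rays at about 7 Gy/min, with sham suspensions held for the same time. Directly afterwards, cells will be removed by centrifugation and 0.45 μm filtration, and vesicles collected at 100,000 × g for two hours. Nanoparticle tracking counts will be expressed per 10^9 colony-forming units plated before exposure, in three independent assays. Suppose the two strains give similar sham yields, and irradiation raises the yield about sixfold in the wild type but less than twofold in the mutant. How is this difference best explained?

The first thing I would check is the denominator. A recA culture usually contains more cells that cannot form colonies, so equal CFU need not mean equal biomass. However, each strain's irradiated and sham samples share the same pre-exposure count, so that bias cancels in the fold change. Killing during exposure does not enter the denominator, and the matched shams account for handling and time in saline.

What might not cancel is the ability to respond. The mutant is much more radiosensitive, and neither strain has fresh nutrients. But delivering 0.98 kGy takes about 140 minutes, so damage accumulates gradually, and recently growing cells can keep making some protein after losing the ability to form colonies. Only a small fraction need lyse to release many vesicles. Earlier shutdown of the mutant could contribute to the gap, but it would do so by preventing an active response, which already lacks its trigger in that strain. Direct radiation damage to membranes should be similar in both and cannot readily explain sixfold against less than twofold.

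The particles could also differ, since induced PAO1 releases tailed pyocins that can pass the filter and pellet with vesicles. These slender structures scatter weakly compared with typical vesicles, and they would have to dominate the extra counts to overturn the result. That is unlikely, especially as the lysis that releases them also produces vesicles, though electron microscopy or a membrane dye would size their contribution.

The best explanation is therefore a RecA-dependent DNA damage response driving most of the extra release. In PAO1, the likeliest route is that activated RecA promotes cleavage of the PrtR repressor, inducing the pyocin cluster and its endolysin, Lys. Some cells then burst, and their membrane fragments reseal into vesicles. The mutant's small residual rise plausibly reflects RecA-independent damage. Your comparison supports RecA dependence, while a lys deletion, which retains DNA repair, would test the lysis route specifically.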